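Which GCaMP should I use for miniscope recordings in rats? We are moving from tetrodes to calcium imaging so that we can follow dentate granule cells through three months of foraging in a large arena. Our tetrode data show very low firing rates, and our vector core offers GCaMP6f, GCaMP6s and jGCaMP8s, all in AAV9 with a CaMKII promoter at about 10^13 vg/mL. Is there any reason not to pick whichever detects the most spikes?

Yes, there is. In mice, high viral expression of GCaMP6s or jGCaMP8s in granule cells can produce epilepsy, with generalized seizures and, for jGCaMP8s, sometimes death. These cells control how much excitation reaches the hippocampus, and the indicator makes them more excitable, possibly by buffering calcium. The evidence is thin and comes from mice, so treat this as a risk to test in your rats.

Start with GCaMP6f. At similar doses it almost never has this effect in mice, although it is not proven harmless. Missing some small transients is a much smaller problem than studying foraging in an epileptic animal.

Next, inject pilot rats with a range of dilutions, implant the lens, and follow them for the entire three months. Adopt the weakest dose that you can image usefully. If you really need a slow sensor, this pilot is essential. Diluting GCaMP6s about fiftyfold greatly lowers the risk in mice, but you would have to establish whether enough signal remains. Do not count on a different promoter to protect you.

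Every week, take 24–48 hours of EEG, EMG and video from the pilot rats and from GFP controls. Measure power at 19–23 Hz in 5-second windows with a 2-second step, flag anything more than 2–3 standard deviations above baseline, and review it by eye. Those are mouse settings, so read some unflagged EEG too. In mice, seizures bunch at weeks 6–8 and then largely fade, which means that checks at the beginning and end can both look normal. Implants may advance the onset.

During imaging, watch the field average for an enormous event that creeps up, surges, holds and falls. This supplements EEG but cannot replace it.

Finally, report affected rats and keep their analysis separate. Before attributing any change to foraging experience, compare it with untrained rats at the same interval after injection.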